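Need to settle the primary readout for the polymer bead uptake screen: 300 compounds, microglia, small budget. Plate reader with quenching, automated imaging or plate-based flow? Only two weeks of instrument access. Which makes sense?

I'd use automated imaging, provided the analysis can be working before your two weeks start. Microglia stay attached, beads are easy to count, and cell counts expose toxic compounds that would otherwise look like uptake inhibitors.

1. Seed about 3,000 to 5,000 cells per well in 384-well imaging plates. All 300 compounds fit on one plate with controls, but splitting them across two lets you avoid the edges. Run three independent repeats.
2. Pretreat for an hour at 10 µM, with DMSO matched at about 0.1%. Give each plate at least 16 vehicle wells, 16 with 5 to 10 µM cytochalasin D, and a few without beads.
3. Start with 1 to 2 µm fluorescent beads, about ten per cell, for 60 to 90 minutes. Pilot this on any fluorescence microscope, aiming for 30 to 50% positive cells so you can see changes in both directions. Keep the serum lot constant because it coats the beads.
4. Wash gently, fix in 4% formaldehyde for 15 minutes, and stain nuclei and cell bodies. To identify external beads, use biotinylated ones and add streptavidin in another color, on ice before fixing.
5. Image about 500 cells per well at 20×. Use internal bead fluorescence per cell as the primary readout, since touching beads get undercounted, and flag wells losing over 30% of their cells.
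6. Spend two days confirming control separation, ideally with Z′ around 0.5, then finish the screen in week one. Keep week two for dose responses. Fixing plates beforehand and storing them cold and dark buys you several days.

The plate reader is the fallback if the analysis isn't ready. Trypan blue poorly quenches dye embedded in polystyrene, so use surface-labeled beads, normalize to cell number and check hits by microscopy.

Flow is better for mixed cultures that need marker gating, but detaching microglia adds work and variability, so I'd otherwise save it for confirming hits.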